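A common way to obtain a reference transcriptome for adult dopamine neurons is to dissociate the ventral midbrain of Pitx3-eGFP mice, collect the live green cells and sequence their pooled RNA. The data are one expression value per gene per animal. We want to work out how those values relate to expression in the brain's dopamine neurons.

Pitx3 also labels neurons low in dopamine transporter (Dat), roughly half of them non-dopaminergic. Let their tissue fraction be t and their relative recovery r. Their sorted fraction is s = rt/(rt + 1 − t). Assuming equal RNA content, the pool measures s × (Dat-low profile) + (1 − s) × (Dat-high profile).

Isolation can turn about a tenth into over half, so reduce s by also requiring a Dat-Cre-driven red reporter. Evidence on the size is thin. Count t in intact sections and s in sorted cells, then solve r = [s/(1−s)]/[t/(1−t)].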